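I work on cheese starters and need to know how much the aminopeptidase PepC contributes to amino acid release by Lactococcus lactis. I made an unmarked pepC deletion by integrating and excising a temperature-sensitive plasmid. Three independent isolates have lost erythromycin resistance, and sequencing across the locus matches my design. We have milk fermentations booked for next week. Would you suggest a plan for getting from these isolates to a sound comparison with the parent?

Spend a day establishing that pepC is absent genome-wide. In Bacillus subtilis, this style of construction can leave a formerly single-copy target at a new location, unseen by junction sequencing or antibiotic screening. That evidence is slight and does not show that Lactococcus behaves alike, but an active copy would make you underestimate PepC's contribution, and you can check cheaply.

1. Extract DNA from a purified colony of each isolate.
2. Make sure your junction primers sat outside the recombination arms, and verify by PCR that the plasmid backbone is gone.
3. Most importantly, try to amplify a fragment contained entirely in the removed region. Neither primer should match leftover coding sequence, the arms or related peptidase genes.
4. Include the parent, which must amplify, and water, which must not. Each isolate must also yield a housekeeping product.
5. If the pepC fragment appears, restreak and repeat with new DNA to address mixtures or contamination. Drop isolates that remain positive.

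A controlled negative excludes that fragment wherever it might lie. Ferment the isolates that pass alongside the parent.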